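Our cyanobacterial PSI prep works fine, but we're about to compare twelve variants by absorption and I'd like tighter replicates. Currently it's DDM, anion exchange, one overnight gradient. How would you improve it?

I'd keep the core purification and tighten how you collect and measure the samples. First, scan three separate dilutions of one prep and compare their spread with that between preps. If they scatter as much, work on the measurement. Otherwise, look to the cultures and band collection.

Harvest at the same density under the same light, and keep iron plentiful, since IsiA changes the spectrum. Solubilize at fixed concentrations, such as 0.5 to 1 mg/mL chlorophyll and 1% DDM for 30 minutes at 4 °C. Load equal amounts on the gradients and take only the centre of the trimer band, since monomers differ in their red chlorophylls. If a variant is mostly monomeric, compare it with wild-type monomers.

Exchange everything into one batch of buffer with 0.02 to 0.03% DDM, spin, and dilute to a red peak of 0.5 to 0.8. Use the same cuvette and a 1 nm bandwidth, zero near 800 nm and normalize to the red band area. A little ascorbate, around 5 mM, and a few minutes in darkness keep P700 reduced.

Aim for three independent cultures per variant, randomized across runs with wild type in each. A six-place rotor takes five variants plus that control. Add size exclusion or a second gradient if gels show contamination or the carotenoid region still varies between preps.

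Even with tight replicates, loose carotenoid can carry over unequally between strains and mimic a mutation effect at 350 to 520 nm. If a variant differs there, rerun it beside wild type on a fresh gradient and overlay the difference spectra from before and after. Trust features that keep their shape and size, and repeat if they only shrink, since even two gradients may leave some.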